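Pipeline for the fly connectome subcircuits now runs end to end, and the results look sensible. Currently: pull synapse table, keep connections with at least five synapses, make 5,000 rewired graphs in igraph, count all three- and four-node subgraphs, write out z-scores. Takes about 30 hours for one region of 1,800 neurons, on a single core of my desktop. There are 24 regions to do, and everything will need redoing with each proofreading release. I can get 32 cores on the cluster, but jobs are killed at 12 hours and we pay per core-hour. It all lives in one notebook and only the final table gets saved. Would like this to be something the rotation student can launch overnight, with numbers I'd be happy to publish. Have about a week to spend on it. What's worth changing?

The biggest gain is splitting the randomizations into small, restartable jobs that save their counts. But profile ten iterations first, because a release costs about 720 core-hours if the regions are similar, and 32 cores only brings that down to 23 hours.

Four-node counting probably dominates. Make sure it uses igraph's motifs_randesu (motifs in R), once per size per graph. Then drop to 1,000 random graphs, which gives roughly 2% error on large z-scores if the graphs are independent, and takes about 144 core-hours, or under five hours. Keep 5,000 or more for cases where you need small empirical p-values, since you're correcting across 212 subgraph classes per region. I'd only use subgraph sampling if the largest regions remain too slow.

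Spend two days turning the notebook into three scripts that fetch, count and summarize, driven by Snakemake and one config file. Fetch once from a pinned release. Make each job one core and 100 graphs, about 35 minutes, with its own recorded seed derived from region and chunk. Save every graph's counts, writing to a temporary name and renaming on completion so that killed jobs never look finished. Time the densest region first, as cost rises steeply with hub degree.

Give the next two days to the statistics. Set the rewiring attempts explicitly, at least ten per edge for each graph, and check on one region that 100 gives the same answer. Successively rewired graphs can stay similar and exaggerate significance, so have the summary compare null means and standard deviations across chunks, which are already independent runs. Where they differ beyond sampling error, rewire more, and mark any class that still disagrees as unresolved. Ordinary rewiring destroys reciprocal connections, which are common in fly circuits, so motifs containing them will tend to look enriched. I'd publish against a null that preserves them, swapping mutual and one-way edges separately. For the paper's release, also repeat at thresholds of three and ten synapses. Report observed counts, null means and standard deviations alongside z and its range across chunks, flagging classes too rare to score reliably.

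On the last day, pin the environment, confirm that your old region's observed counts match exactly, and have the student launch a small test using only the README.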